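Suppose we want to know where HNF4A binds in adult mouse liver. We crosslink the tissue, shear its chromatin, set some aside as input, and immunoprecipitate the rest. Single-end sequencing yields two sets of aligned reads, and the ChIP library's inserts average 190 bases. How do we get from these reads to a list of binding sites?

ChIP reads come from bound fragments plus background. Scattering N fragments of length d over an effective genome of size G gives average coverage Nd/G. Real background varies, so MACS2 tests each position against a Poisson expectation:

λ = max(Nd/G, local rates).

Without a control, the local rate comes from the surrounding 10 kb of ChIP. With one, it comes from the control. Wherever sparse or uneven input underestimates ChIP background, λ can therefore fall, making noise significant. Supplying input can thus multiply the calls severalfold.

To isolate this effect, change only the source of λ. Since d affects both coverage and expectation, fix it with `--nomodel --extsize 190`. Run at `-q 0.05` with and without `-c input.bam`, and remove blacklisted regions.

Binding should produce summits above their ChIP flanks and more HNF4A motifs than matched random regions contain. Test both predictions on the added peaks alone, since strong shared peaks would mask failure. If they hold, keep the input. Otherwise, take the no-control list, minus sites with obvious input pileups.

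This mechanism is likely but thinly tested, so let your inspection decide.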